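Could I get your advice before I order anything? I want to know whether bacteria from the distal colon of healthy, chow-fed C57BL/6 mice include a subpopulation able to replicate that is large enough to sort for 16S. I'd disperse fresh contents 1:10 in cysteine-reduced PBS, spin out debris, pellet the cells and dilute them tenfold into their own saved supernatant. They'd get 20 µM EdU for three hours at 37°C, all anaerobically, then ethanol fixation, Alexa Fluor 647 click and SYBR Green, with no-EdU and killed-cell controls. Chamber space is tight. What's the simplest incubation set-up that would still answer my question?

The set-up can be small, provided a weak signal would still mean something. Oxygen is one threat, but reduced buffer and anaerobic handling cover it, and gas-tight tubes sealed in the chamber can spend their three hours in an ordinary incubator. Cell numbers are also comfortable, since even one percent of a colonic sample offers plenty to sort.

EdU incorporation requires nucleoside uptake and thymidine kinase, so some replicating taxa will stay dark. That makes your positive fraction a lower bound and limits the 16S interpretation, but it should not prevent a mixed community from giving a sortable population. Your two controls deal adequately with background fluorescence and nonspecific click labelling.

What concerns me is what the cells will live on. Their own supernatant sounds like their native environment, but distal contents have already lost most readily usable nutrients to the host and upstream bacteria. Much of the remaining food is fibre and mucus, which your debris spin largely removes, and you dilute the soluble remainder tenfold. Diluting the cells reduces competition without restoring those concentrations or the continuing release of sugars. Some may finish replication rounds already under way, but many capable cells could stall. Both controls would look perfect, and you could mistake starvation in the tube for an inability to replicate. Since you are asking about ability, feeding them is legitimate.

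I would use one fed condition: your supernatant supplemented with a pre-reduced, buffered, defined mix of sugars, including some maltose and cellobiose, plus amino acids and vitamins. Keep it free of nucleosides, because thymidine in rich broths can compete with EdU. Run three small sealed tubes per sample, for EdU, no EdU and killed cells, keeping your three hours. Supernatant alone might work, but I think a misleading negative is a substantial risk, and I am fairly confident feeding will give you enough to sort. Describe the resulting 16S profile as the bacteria that replicated and labelled when fed.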